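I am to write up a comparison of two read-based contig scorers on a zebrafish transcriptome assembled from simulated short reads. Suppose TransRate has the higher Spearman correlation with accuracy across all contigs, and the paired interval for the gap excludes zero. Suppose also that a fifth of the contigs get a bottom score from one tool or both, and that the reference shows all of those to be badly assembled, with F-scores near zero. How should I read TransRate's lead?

A bottom group that large would worry me if it mixed accurate contigs with bad ones. That happens in simulated short-read assemblies and can flip the ranking, so I would then report correlations with and without the group.

Here, though, the reference says that these contigs really are wrong. Their low scores are correct calls, and removing them would take away credit for work a scorer is supposed to do. I will keep the all-contig correlation and conclude that TransRate tracks accuracy better in this assembly.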